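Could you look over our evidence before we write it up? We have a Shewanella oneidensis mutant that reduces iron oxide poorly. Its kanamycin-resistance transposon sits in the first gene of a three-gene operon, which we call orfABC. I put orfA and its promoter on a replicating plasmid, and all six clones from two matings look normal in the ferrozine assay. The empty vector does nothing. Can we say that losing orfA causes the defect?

First find out whether orfB and orfC came back on in those six clones.

The transposon may have silenced both, and your plasmid shares sequence with the chromosome. Even a replicating plasmid can recombine there. One crossover downstream of the transposon puts a promoter and intact orfA ahead of orfBC while preserving kanamycin resistance. Two crossovers can remove the transposon. The empty vector lacks the shared sequence, and every clone from both matings could have undergone the same change. Evidence for this route is indirect and its frequency is unknown, so test your own strains.

1. Grow the wild type, mutant, empty-vector strain and rescued clones. Split each culture between the ferrozine assay and measurement of orfB and orfC expression, by RT-qPCR or immunoblot. This comparison matters most.
2. Amplify the locus with chromosomal primers outside the cloned region. A product of wild-type size indicates repair.
3. Test for integration by pairing a vector primer with an outside chromosomal primer, or by Southern blot. Recovering free plasmid does not exclude an integrated copy.
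4. Read the results together. If iron reduction recovers while orfBC stay silent, orfA suffices for rescue. If their expression returns, you have implicated the operon, and orfA could account for all, some or none of the recovery.
5. If the answer is ambiguous, make an unmarked in-frame orfA deletion and complement it from a distant site with minimal shared sequence. Alternatively, give the transposon mutant only orfBC. Verify expression again either way.
6. Examine any other alleles you have. An insertion that silences orfBC equally, preserves the relevant OrfA function and reduces iron normally would argue against downstream loss alone as the cause.

Even if this rescue proves uninformative, orfA may still be responsible. The last two steps would let you make that case.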